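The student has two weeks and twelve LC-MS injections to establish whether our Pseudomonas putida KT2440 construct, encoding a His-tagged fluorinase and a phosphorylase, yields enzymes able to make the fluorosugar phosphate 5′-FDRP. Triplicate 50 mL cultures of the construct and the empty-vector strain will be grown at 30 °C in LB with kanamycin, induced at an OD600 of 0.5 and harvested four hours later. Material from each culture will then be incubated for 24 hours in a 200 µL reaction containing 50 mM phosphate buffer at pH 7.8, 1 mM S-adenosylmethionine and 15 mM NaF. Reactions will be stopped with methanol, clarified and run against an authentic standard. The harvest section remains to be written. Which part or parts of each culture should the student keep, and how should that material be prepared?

Both enzymes are normally cytoplasmic, and no secretion signal is mentioned. Some could leak into the medium, but a pellet resuspended in 1 mL is concentrated fiftyfold, so about 98% would have to escape before untreated medium matched it. Testing six media alongside six cell samples would also use every injection, leaving none for the standard. Intact cells are a poor choice because S-adenosylmethionine enters poorly and P. putida exports fluoride.

Fluorinase is slow, so the amount matters. Assuming 5 mg/mL extract protein in the reaction, with 1% being fluorinase of about 32 kDa, there would be roughly 1.5 µM enzyme. A typical turnover of 0.1 per minute gives about 200 µM product in 24 hours. That ignores incomplete fluoride saturation, inactivation and substrate decay, but even a hundredth of it should be detectable by targeted LC-MS.

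It also ignores host enzymes that consume substrate or product, which is a real risk in an extract. However, 50 mM phosphate and 15 mM fluoride suppress many phosphatases. Nickel purification would remove more competitors, but only the fluorinase is clearly tagged, so it could discard the phosphorylase and cause a false negative. Concentrated soluble extract is, with good confidence, the better first test.

The student should keep the cell pellets and discard the medium. Each culture should be centrifuged cold, washed in 50 mM phosphate at pH 7.8 to remove LB and its chloride, and resuspended in about 1 mL of that buffer. After sonication on ice and clarification at about 15,000 × g for 20 minutes at 4 °C, the six soluble extracts should be used fresh at matched protein concentrations, near 5 mg/mL in the reaction. Monitoring the intermediate 5′-fluoro-5′-deoxyadenosine in the same runs costs no injections and would help locate the failing step if 5′-FDRP is absent.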